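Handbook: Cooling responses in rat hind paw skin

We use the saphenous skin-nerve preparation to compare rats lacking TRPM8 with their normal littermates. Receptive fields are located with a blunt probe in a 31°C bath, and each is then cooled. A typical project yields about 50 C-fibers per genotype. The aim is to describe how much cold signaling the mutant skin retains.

1. Cool every probed unit, and calculate percent responders from these alone, since they were not chosen for cold sensitivity.
2. Add a separate ice search in both genotypes. A class unseen in n units can still make up about 3/n of fibers, here 6%, so probing can miss the strongest responders even if they are mechanosensitive.
3. Run both searches at 33–35°C with fast flow. Cooler baths can mask fibers with warm thresholds.
4. Use filaments with C-fiber activity and one to five mechanical fields, which let you set the gain for small spikes.
5. Move a 1 cm³ ice cube slowly just above the corium, avoiding contact so that touch cannot cause firing. Listen for a prompt burst that ends after withdrawal.
6. Ring the spot, confirm one unit, rewarm, and cool to about 7°C over 60 seconds. Then probe it, because ice finds both nociceptors and pure thermoreceptors.
7. Log every filament, at least 100 per genotype, so that effort is comparable. Report positives over filaments tested.
8. Plot the samples separately, because ice favors vigorous responders.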